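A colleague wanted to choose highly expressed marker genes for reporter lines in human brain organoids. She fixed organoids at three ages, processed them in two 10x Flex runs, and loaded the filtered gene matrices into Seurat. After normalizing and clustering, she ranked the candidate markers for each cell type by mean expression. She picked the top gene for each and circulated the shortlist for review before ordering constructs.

The shortlist needs one more analysis, because it treats different genes as if they were detected equally well. Flex generally totals three probe pairs per gene, and the best can exceed its neighbors more than a hundredfold. An excellent candidate with a single effective pair could score about a third as high as an equally expressed rival with three.

The main request is to look beneath the totals. She should load the raw probe-by-barcode matrices, restrict them to her real cells, and pool all three ages so that none drives the selection. She should then calculate each probe's mean, with zeros included, and divide it by the top probe mean for its gene to obtain r. Dividing by the gene's summed probe means instead gives each probe's share, which would make a useful bar chart for every candidate.

Next, she should set aside probes with r under 0.2. That threshold is only a heuristic, so she should examine a histogram of r and rerun at 0.1 and 0.3, giving little weight to genes near the detection limit. She should count what remains. Losing around 30% would be unsurprising, although experience is limited and she should not tune toward that figure. Both runs must share one probe list, or the filtering itself may introduce a batch effect.

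For each finalist, she should verify that the dominant probe appears in the intended cell type, as its strength might reflect off-target binding. She should also see whether any discarded probe is informative in a small population.

She can then divide each cell's summed retained counts by the number of retained probes for that gene, normalize, and rank again. These values are neither absolute abundances nor known to be more accurate, so the two rankings belong side by side. Candidates that move substantially deserve an independent measurement before constructs are ordered.

Her original sums remain suitable for following one gene across ages, where steady probe efficiency mostly cancels, and for any model that needs whole counts.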